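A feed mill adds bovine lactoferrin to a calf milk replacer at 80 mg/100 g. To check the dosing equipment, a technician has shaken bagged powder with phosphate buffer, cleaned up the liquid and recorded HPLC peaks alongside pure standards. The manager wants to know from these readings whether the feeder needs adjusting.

A quick calculation could blame the feeder for analytical losses. If extraction and heparin capture retain fraction R, content x reads Rx. Adding a beforehand gives R(x + a), so R = (spiked − unspiked)/a.

Determine R for each feed. Ordinary pH 8 phosphate often serves, though hydrolysed formula gives unexplained disagreement between laboratories. If R < 0.9, promote release and binding together with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 in pH 6.0 phosphate. Consider extracting two or three times below 100 mg/100 g. Evidence is limited to dairy foods, so remeasure R.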